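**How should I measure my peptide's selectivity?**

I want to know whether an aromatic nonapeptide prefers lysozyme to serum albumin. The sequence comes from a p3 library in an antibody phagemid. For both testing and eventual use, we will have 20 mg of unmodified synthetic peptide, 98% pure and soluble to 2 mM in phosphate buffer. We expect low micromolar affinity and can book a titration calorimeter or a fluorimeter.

**Best answer**

With a molecule this small, first ask whether you will be measuring it alone or joined to something. An appendage can contribute contacts that then get blamed on its carrier. On an antibody phagemid's long tagged linker, for instance, a selective hydrophobic peptide can bind blocked wells, and needs retesting on a three-alanine spacer before anyone calls it nonspecific.

That requires the linker to be present during the measurement. Your material has no linker, tag or phage, so any albumin binding belongs to the very molecule you intend to use.

Run ordinary calorimetry. Put peptide and proteins in matched buffer, titrate peptide into each protein, and subtract a peptide-into-buffer run. Fit whatever binding you detect and compare the affinities directly.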